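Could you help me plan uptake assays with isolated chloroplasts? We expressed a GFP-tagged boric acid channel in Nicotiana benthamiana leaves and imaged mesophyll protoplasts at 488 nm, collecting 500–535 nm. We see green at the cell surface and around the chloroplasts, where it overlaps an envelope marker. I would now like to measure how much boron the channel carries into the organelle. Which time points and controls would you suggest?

First establish that the chloroplast outline is GFP, since your assay depends on it. Despite chlorophyll's red peak, chloroplast autofluorescence can form green rims that would also overlap your marker.

Measure green-channel lifetimes at the rim, cell surface and chloroplast interior. Genuine GFP should resemble the surface, typically 2–3 ns, whereas background usually decays faster. Alternatively, unmix spectra using GFP and unlabeled chloroplasts as references.

If the rim contains GFP, confirm the membrane, and then we can choose time points. Otherwise, these images give no reason to expect envelope transport, although trace amounts remain possible.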